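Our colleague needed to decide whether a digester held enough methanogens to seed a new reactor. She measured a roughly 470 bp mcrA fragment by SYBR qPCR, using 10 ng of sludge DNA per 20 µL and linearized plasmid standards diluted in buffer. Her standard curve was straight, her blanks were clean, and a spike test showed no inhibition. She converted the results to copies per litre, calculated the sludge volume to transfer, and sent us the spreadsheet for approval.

The transfer volume should wait for a rerun. Her standards contain far less total DNA than her samples, and long amplicons can amplify less efficiently in such wells. Standards that cross the threshold late make sludge look richer in methanogens, potentially severalfold, so she could transfer too little. Neither a straight curve nor an inhibition test excludes this.

She should add carrier DNA lacking primer sites to the master mix used for every well, starting with 1 µL of 1 ng/µL stock per 20 µL reaction. That gives 0.05 ng/µL. Supplementing only the standard diluent would leave any dilute samples mismatched.

Next, she should export fluorescence without baseline subtraction, normalized to ROX if used. LinRegPCR can estimate baselines and fit log10 fluorescence against cycle over four to six exponential cycles. Each efficiency is 100 × (10^slope − 1) percent. Standards and sludge should agree and lie between 70% and 110%.

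Support for this fix is narrow and it depends on the mix, so she should compare wells with and without carrier. Once efficiencies align, with blanks negative and melt peaks unchanged, she can recalculate the volume.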